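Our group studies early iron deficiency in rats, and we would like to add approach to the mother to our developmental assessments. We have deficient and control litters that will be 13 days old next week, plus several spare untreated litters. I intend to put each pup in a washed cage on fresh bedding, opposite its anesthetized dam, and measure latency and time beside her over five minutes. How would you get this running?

Use the spare litters to settle the bedding first. Mouse pups of this age may mostly freeze on an all-clean floor, even with their mother in the cage. If your rats do likewise, timeouts could conceal a diet effect, or greater fearfulness could resemble weaker attraction. Rats can be tested without soiled bedding in 30-minute sessions, so it is uncertain whether they need it in yours.

1. Set aside soiled bedding from each litter, matching the collection spot and the days since cage change.
2. Try some untreated pups on clean bedding. Try their littermates on an even mixture of 30 cc of their own soiled bedding per 100 cc of clean corncob, scaled up to cover your cage. This is a starting recipe borrowed from mice.
3. Clean the cage and lay a new floor each time, keeping the dam and waiting pups warm.
4. Record immobility as well as arrival. Adopt the mixture if it relieves freezing. If pups walk readily but run out of time, lengthen the session.

Once most untreated pups reach the dam, lock those conditions for both diets.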